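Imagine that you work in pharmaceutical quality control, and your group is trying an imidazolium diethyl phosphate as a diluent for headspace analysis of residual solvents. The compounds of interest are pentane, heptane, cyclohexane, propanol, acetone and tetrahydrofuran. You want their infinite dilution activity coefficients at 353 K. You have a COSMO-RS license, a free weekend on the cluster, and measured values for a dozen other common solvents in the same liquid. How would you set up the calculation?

Most of you would pick the most expensive level. But better quantum chemistry changes the bias without reliably shrinking it, probably because the interaction model is the weaker link.

For hydrocarbons in diethyl phosphates, expect the cheapest level, BP-SVP-AM1, to come closest, although it falls short. BP-TZVP falls further short, and also puts alcohols about three times too high. BP-TZVPD-FINE makes alkanes about ten times too high, yet it is the most accurate for alcohols, ketones and cyclic ethers. So you choose by family.

First, make a provisional assignment. Pentane, heptane and cyclohexane go to BP-SVP-AM1, and the other three go to FINE. If one level must cover everything, begin with BP-SVP-AM1.

Second, build every solute and ion the way its parametrization expects. The cheap level requires AM1 geometries and then BP/SVP COSMO single points.

Third, check your basis. Experiments count an ion pair as one molecule, so if your ions are separate components, divide the coefficients by two, unless the program already did. A slip here can hand you the wrong winner.

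Fourth, predict your measured solvents at all three levels and calculate d = ln(predicted/measured) for each. Within each family, average d to see the bias. Then square the d values, average them and take the square root, and choose the level where this is smallest. Percentage errors would reward low predictions, which can never miss by more than 100%. Rank correlation will look excellent even for a level that is badly off.

Fifth, use measurements wherever you have them, and ask whether your assay design tolerates a remaining factor of two. If you change the oven temperature, verify that trend separately, because its predicted direction can be wrong.

The evidence is narrow, and other laboratories' results are mixed. It comes from pyrrolidinium and morpholinium salts, so your imidazolium really needs that fourth step. Repeat it for any new anion or parametrization release.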